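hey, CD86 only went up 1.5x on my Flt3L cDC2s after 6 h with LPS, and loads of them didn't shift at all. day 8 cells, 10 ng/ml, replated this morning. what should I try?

My first bet is that replating this morning partly activated them, raising baseline CD86 and shrinking your fold change. Six hours at 10 ng/ml is also a fairly early, mild test. I'd try 100 ng/ml for 16 to 18 h, added straight to undisturbed wells.

Your existing unstimulated sample is the quickest way to separate the likely causes:

- If it already has a sizeable CD86-high, MHCII-high population, suspect handling. Grow the cells in the plate you'll stimulate in, or transfer them gently in their own conditioned medium. An overnight rest won't reverse maturation once it starts.
- If it's uniformly CD86-low, time or dose is more likely. CD86 is still climbing at 6 h, and Flt3L DCs often respond less strongly to LPS than GM-CSF cultures do.
- If the gate contains lots of MHCII-low cells, your nonresponders may be precursors. Gate on live CD11c+ MHCII-high B220-negative SIRPα+ CD24-low cells, and try day 9 or 10. This also excludes most pDCs and cDC1s, which respond poorly to LPS.

For the next run, compare undisturbed and replated cells with 0, 10 and 100 ng/ml LPS, reading at 6 and 18 h. Add 1 µM CpG 1826 as a positive control, and stain for CD40 too, since its lower baseline often gives a clearer shift. Compare the percentage of CD86-high cells as well as the median, which can hide a strongly responding minority.

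Even the MHCII-high gate can be half CD115+ CX3CR1+ precursors, which start CD86-low and might lag at 6 h. To check, stain cold for both markers and read CD86 separately on the double-negative cDC2s. Record subset frequencies too, since overnight LPS shrinks the precursor population.

If CpG works but overnight LPS doesn't, switch to a fresh LPS aliquot and vortex it well, as it aggregates and sticks to plastic. Keep 10% serum in the medium to supply LPS-binding protein. If neither works and the baseline is low, start a fresh culture and check whether the serum or Flt3L lot changed.

If you have any untouched wells left, you can dose them tonight and find out tomorrow.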